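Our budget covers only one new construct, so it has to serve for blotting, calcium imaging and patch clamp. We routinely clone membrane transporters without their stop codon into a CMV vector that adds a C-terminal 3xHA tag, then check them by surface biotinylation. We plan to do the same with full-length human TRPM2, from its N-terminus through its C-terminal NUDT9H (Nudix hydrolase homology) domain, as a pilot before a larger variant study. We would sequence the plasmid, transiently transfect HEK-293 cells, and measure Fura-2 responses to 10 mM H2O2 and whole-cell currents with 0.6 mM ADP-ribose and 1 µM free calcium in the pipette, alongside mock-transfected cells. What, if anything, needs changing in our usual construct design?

A functional tagged TRPM2 should give a full-length HA band in the surface fraction, a peroxide-evoked calcium rise and a large, nearly linear ADP-ribose current. A channel disabled by its tag could give the same band, and 10 mM peroxide can raise calcium without TRPM2. Mock cells and patch clamp would expose that failure, but only after the single construct had been paid for.

Weak stimulation is unlikely to be a problem, since 0.6 mM ADP-ribose with 1 µM calcium supplies both required agonists generously. Sequencing covers cloning errors, and biotinylation covers delivery to the surface. None of these protects gating, so the remaining issue is the position of the tag.

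In many transporters, the C-terminus is a flexible tail that tolerates additions. Human TRPM2 instead ends in the folded NUDT9H domain, which binds ADP-ribose and is required for opening. This domain packs against other cytoplasmic regions of the tetramer and rearranges during activation. Removing the stop codon attaches about thirty residues, plus any vector linker, directly to it in all four subunits. That could reduce or abolish gating while leaving expression and trafficking intact. Interference is not certain, but without an untagged comparison, even partial impairment could pass unnoticed into the variant study.

Omitting the tag would avoid this risk but make blotting depend on a validated TRPM2 antibody. Moving it to the N-terminus preserves anti-HA detection. Although the N-terminal MHR1/2 region also binds ADP-ribose, it is preceded by a flexible stretch that separates a tag from the folded domain. This end is also cytosolic and has no cleaved signal peptide, so the tag should be retained, and surface biotinylation would work as before.

The one construct should therefore carry an N-terminal 3xHA tag with a short flexible linker, followed by full-length TRPM2 ending at its native stop codon.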